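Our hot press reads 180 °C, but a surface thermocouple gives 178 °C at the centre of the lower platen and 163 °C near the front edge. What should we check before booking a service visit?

First check that the 15 °C difference is still there with the press closed and fully warmed up. The centre reading is fine, and an open platen loses heat at the front, where a surface probe also tends to read low. A difference of about 5 °C is ordinary once it is closed.

Work through these in order.

1. Repeat the measurement with good contact. Hold the closed press at 180 °C for 30 to 45 minutes, then lightly clamp a fine wire thermocouple between two thin sheets of dry plywood or silicone. Let it settle, and use the same probe at each position.

2. Map a three by three grid, keeping about 30 mm in from the edges, with the probe against each platen in turn. A similar drop on all sides is normal edge loss, whereas a cold strip or corner suggests a heater.

3. Look for unwanted cooling. Shield the front from draughts, check for damaged insulation behind the platen, and make sure that any cooling water shuts off completely.

4. Check that the platens close evenly. With the press cold, clean off any residue and close it lightly on paper strips at the corners. A loose front strip suggests misalignment, which would spoil heat transfer to a panel.

5. If the front stays cold, suspect a failed element or connection, especially if warming up has become slower. Have someone electrically competent isolate the press and compare the element resistances, since an open circuit identifies the fault.

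Book the visit if a difference of more than about 10 °C persists within the working area, or if you find a dead element, leaking valve or misalignment, and send the engineer your map. Stop using the press if it trips or smells of burnt wiring. Otherwise, keep panels central and use 5 mm aluminium cauls to spread the heat, allowing extra warming time. Leave the setpoint alone, as raising it would overheat the centre.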